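A psychologist would naturally assume that someone who often picks the lower-valued of two options is exploring. After the rewards reverse, though, that option is usually the former favourite. Strong habits then raise the exploration score, so habit needs its own term in the model.

An ecologist may similarly read a consensus forest score as percentage cover. It also reflects how well the source maps agree, so species in poorly classified places appear to shun forest. Each number blends two influences while being named after just one.

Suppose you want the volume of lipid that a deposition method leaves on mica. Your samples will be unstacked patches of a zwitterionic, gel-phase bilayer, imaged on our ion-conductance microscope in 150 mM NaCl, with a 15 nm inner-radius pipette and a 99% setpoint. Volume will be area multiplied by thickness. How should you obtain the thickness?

Apparent height is your blended number, with surface charge in the role of habit or map agreement. The pipette halts farthest from uncharged surfaces and approaches charged ones of either sign more closely. Your lipid therefore stands artificially high above mica. Even the mean of opposite biases can overstate the deposit by about three quarters.

Because averaging fails and you have no stacked steps, we recommend atomic force microscopy at about 100 pN. Otherwise, give charge its own term. Scan at +100 and −100 mV, waiting 2–5 minutes after switching. Multiply h(−100) − h(+100), in nm, by 5.8 for lipid charge minus mica charge in mC/m². Simulate standoff against charge for your pipette with a Poisson–Nernst–Planck model, and find the mica's charge by matching approach curves at both biases. Then subtract the lipid standoff from the measured height and add the mica standoff. Report this thickness as an estimate, alongside both raw heights.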